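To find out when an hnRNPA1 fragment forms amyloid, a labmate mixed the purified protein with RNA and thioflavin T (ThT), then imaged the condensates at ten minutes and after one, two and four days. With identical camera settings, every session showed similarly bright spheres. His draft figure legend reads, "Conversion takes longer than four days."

The droplets were already bright at ten minutes. That glow probably reflects viscosity, and it can persist without visible change as the sample forms amyloid, so the legend is unsupported.

He should repeat the incubation in a plate reader, tracking bulk ThT from mixing and subtracting an RNA-plus-dye blank. The number to report is the time to reach the midpoint between the initial signal and the plateau of any sustained rise. Electron micrographs showing unbranched fibrils only after ageing would confirm conversion, with no need for brighter droplets.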